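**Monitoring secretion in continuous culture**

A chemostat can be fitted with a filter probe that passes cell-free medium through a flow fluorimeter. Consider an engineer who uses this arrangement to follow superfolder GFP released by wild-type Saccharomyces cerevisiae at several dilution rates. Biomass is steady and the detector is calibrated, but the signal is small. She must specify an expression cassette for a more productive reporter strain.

The appropriate cassette encodes the Ost1 signal peptide, its cleavage site and mature GFP, with nothing between them. Ost1 directs cotranslational entry into the endoplasmic reticulum (ER). It therefore replaces the chief contribution of the α-factor pro region, which is to rescue this GFP's posttranslational entry.

An engineer might retain the pro region anyway, reasoning that faster ER export must increase output. Export does accelerate, but a larger share of the product is then lost to the vacuole through Vps10, and less reaches the detector. The same hybrid is effective in Pichia pastoris, where such loss is negligible.

Reports on these leaders are not uniform, so validate the strain before a long run. Grow single-copy integrants carrying Ost1 alone, the hybrid and the complete α-factor leader at the intended expression level. Immunoblot filtrate and biomass, and assess processing from product size. Repeat this exercise whenever the cargo changes, because even a reporter of another color may favor a different leader.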